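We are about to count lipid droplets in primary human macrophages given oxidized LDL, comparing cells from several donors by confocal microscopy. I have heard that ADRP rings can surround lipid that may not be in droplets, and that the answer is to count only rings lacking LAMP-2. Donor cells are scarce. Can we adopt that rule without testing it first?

Test it on a few coverslips first. The effect is known in mouse RAW264.7 cells given cholesteryl hemisuccinate-enriched LDL, where ADRP rings form although storage is likely mainly endolysosomal, so ring counts may run high. Even there, results vary between labs, and excluding LAMP-2-positive structures is only the first scoring method to try. Your different cells and lipid are reasons to check.

Load one donor's cells with oxidized LDL, alongside acetylated LDL as a droplet control and native LDL as a baseline. Co-stain ADRP, LAMP-2 and Bodipy, using a single permeabilization that you have confirmed preserves all three. Draw intensity profiles in single confocal slices, where LAMP-2 peaks on both sides of a Bodipy core indicate an endolysosome. Shared rings mean ADRP alone is unreliable in your cells, while separate rings mean two populations to count.

Then try a LAMP-2 cutoff that leaves control droplets negative, and count ADRP-positive structures below it, listing double-positive and unresolved ones separately. Run this pilot before committing the remaining donors.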